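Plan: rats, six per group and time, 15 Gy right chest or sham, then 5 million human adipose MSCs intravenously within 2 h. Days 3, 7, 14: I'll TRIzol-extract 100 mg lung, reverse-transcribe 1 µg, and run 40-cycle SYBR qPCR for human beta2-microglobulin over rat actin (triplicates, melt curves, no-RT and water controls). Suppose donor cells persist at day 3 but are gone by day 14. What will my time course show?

I'm looking for a small amount of human message in a great deal of rat RNA, so I'll follow what each step does to it. TRIzol lyses donor and host cells alike, and mRNA from dead cells degrades quickly on this timescale, so cleared cells should leave little behind. Extraction can carry over genomic DNA, but the no-RT wells cover that. Reverse transcription copies both species, and SYBR reports any double-stranded product.

That makes me ask whether the human primers could amplify rat cDNA. To flatten the curve, the rat product would have to rival the day 3 human signal. Beta2-microglobulin has diverged substantially between the species, so primers with mismatches at their 3′ ends should discriminate very strongly. Forty cycles may produce late dimers or misprimed products, but these will usually melt differently from the human amplicon. Water and no-RT wells contain no rat cDNA, so I'd use lung from an uninjected rat to define that background. I expect it to set the detection limit without hiding the decline.

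Irradiation also does more than injure the lung. Inflammation can raise beta2-microglobulin per donor cell and change the actin contribution of the host. Those shifts might be roughly a few-fold, which matters for converting ratios into cell numbers or comparing irradiated with sham lungs, but they cannot create human transcript once the cells are gone.

I expect a human-specific signal at day 3, low relative to rat actin but with the correct melt peak, a weaker or undetectable signal at day 7, and no specific product at day 14. I'd score late wells with the wrong melt peak, or at the rat-only background, as not detected and avoid calculating ratios from them. The time course should show early persistence followed by loss below the detection limit.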